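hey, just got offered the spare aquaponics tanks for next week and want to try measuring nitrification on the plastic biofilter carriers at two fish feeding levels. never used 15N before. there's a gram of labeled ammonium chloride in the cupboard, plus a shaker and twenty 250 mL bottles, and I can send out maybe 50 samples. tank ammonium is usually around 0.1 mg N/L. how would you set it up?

I'd compare nitrification capacity at 1 mg N/L, since carriers could quickly exhaust your ambient ammonium.

1. Start both feeding levels now, ideally in three tanks each, because biofilms adjust slowly.
2. Fill twelve bottles with 150 mL tank water and three carriers each, plus four with water only.
3. Spike with ammonium at 10 atom% ¹⁵N (roughly one part labeled to nine unlabeled). Shake loosely capped, dark, at tank temperature.
4. Filter (0.2 µm) and freeze 15 mL at 0, 30 and 90 minutes, giving 48 samples.
5. Request nitrite plus nitrate concentration and ¹⁵N, checking that the lab can handle your nitrate background.
6. Divide excess ¹⁵N accumulation per hour by ammonium's labeled fraction, subtract controls, and express per carrier.

Rehearse unlabeled with an ammonium kit, adjusting carrier numbers until about 25% disappears.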